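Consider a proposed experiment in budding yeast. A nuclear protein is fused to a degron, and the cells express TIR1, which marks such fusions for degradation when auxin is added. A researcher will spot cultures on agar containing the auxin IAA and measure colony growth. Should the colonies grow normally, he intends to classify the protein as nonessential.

**Why might normal growth mislead him?** In C. elegans larvae expressing TIR1 somatically, phenotypes can depend on the auxin. Depleting NHR-23 kills some on K-NAA but not on IAA, while depleting NHR-25 at 4 mM arrests most only on IAA.

**Does yeast behave likewise?** The worm findings cannot settle that. If it does, IAA alone could conceal a growth defect.

**What should he do?** He should spot tagged and TIR1-only cells on both auxins at tolerated doses, with matched solvent plates. If neither impairs growth, he should check depletion and try deleting the gene before classifying it.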